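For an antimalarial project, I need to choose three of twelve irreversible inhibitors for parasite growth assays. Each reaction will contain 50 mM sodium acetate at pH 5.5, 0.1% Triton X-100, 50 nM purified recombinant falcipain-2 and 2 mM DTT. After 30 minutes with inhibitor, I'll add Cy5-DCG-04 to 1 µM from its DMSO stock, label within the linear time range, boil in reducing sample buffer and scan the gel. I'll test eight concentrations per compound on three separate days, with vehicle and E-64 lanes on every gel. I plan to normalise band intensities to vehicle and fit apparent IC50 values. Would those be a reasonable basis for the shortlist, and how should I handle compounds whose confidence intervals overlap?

Apparent IC50 values can rank irreversible inhibitors at a fixed incubation time, but your conditions risk flattening the top of the ranking. Each inhibitor molecule removes at most one enzyme molecule, so 50 nM active falcipain-2 cannot give an IC50 much below 25 nM. Over 30 minutes, a compound with an inactivation efficiency of 10⁴ per molar per second would give about 40 nM on kinetics alone, already near that floor. Compounds at 10⁵ and 10⁶ would both essentially titrate the enzyme and read about 25 nM, or lower if some enzyme is inactive.

I don't know your compounds' potency, but those rates are plausible for good cysteine protease inhibitors. The best candidates could then overlap however many replicates you run, with their order set mainly by errors in stock concentration. E-64 would confirm that labelling is specific without exposing this problem.

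The other concerns are smaller. The probe cannot displace a truly irreversible adduct, and linear labelling keeps the signal proportional to surviving enzyme. Triton discourages aggregation artefacts. DTT is in large excess and could consume very reactive warheads, but it is mostly protonated at pH 5.5, and the enzyme needs a reductant.

There should be room to use much less enzyme. At 2 nM, a 20 µL lane holds 40 fmol, probably enough for a Cy5 scanner even with partial labelling. Combined with a five-minute incubation, that would put the 10⁵ and 10⁶ compounds near 23 and 3 nM.

Run the twelve as planned, then retest any with IC50 values below about 100 nM at 2 nM enzyme for five minutes, keeping labelling brief and linear. Rank those compounds on the retest, using each day's log IC50 as the replicate. Where intervals still overlap at third place, treat the compounds as tied and choose on solubility, likely permeability and chemical diversity.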